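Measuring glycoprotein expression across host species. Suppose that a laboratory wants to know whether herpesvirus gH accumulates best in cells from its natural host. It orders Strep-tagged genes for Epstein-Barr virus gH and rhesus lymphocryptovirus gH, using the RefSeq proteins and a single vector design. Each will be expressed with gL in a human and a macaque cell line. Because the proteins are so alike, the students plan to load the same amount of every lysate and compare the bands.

This design controls everything except the accuracy of the starting sequences. A synthetic gene inherits any mistake in its reference, and routine insert verification simply confirms the inheritance.

Here the consequence is serious. The RefSeq rhesus gene is three bases longer near codon 614 than a long-read sequence from the same strain. Its product is full length, with one additional residue and several substitutions that remove a cysteine and introduce a proline. It expresses very poorly in mammalian cells, so the students should expect a weak rhesus band that says little about host adaptation. Loading more would leave the defect in place.

Validation begins with provenance. Identify the submission from which each RefSeq record was copied, and then find a sequence determined independently of it, preferably from the same strain. Where none exists, sequence source DNA. Align both protein versions with several homologues and account for every difference. This inspection matters most, as a percentage score barely registers a few altered residues among roughly 700.

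Warning signs include a short mismatched run beside a gap, a missing conserved cysteine and a new proline. Examine the native DNA at such places for insertions or deletions that leave and then regain the reading frame. Choose the version favoured by both independent reads and conservation. For rhesus gH, build the resequenced one.

In each cell line, express the two rhesus versions beside EBV gH, keeping vector and tag constant and supplying the appropriate gL. Load equal total protein with serial dilutions, and quantify unsaturated bands relative to total protein. Rescue by the local change alone assigns the deficit to that segment. Without rescue, or where independent sequences agree, turn to transfection, partner expression, solubility and biology.

The lesson rests on a single gene, and most of its neighbours show no significant discrepancy. Faulty assembly is the probable source, while misfolding through a missing disulfide is plausible but untested. The gain from correction must be measured, and a species difference may remain.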